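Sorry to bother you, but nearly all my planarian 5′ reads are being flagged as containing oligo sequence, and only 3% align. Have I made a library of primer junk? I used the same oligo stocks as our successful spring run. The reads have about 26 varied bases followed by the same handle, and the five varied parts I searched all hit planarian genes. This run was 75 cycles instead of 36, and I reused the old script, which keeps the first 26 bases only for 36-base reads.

No, your library is very probably fine, and the script is the problem. About 26 varied bases followed by a constant handle is exactly what a good short tag looks like when the sequencer reads through it into the adaptor. Your script only trims 36-base reads, so these went to the aligner with 49 extra bases attached. That explains both the oligo flags and the 3% alignment. Primer junk would have oligo sequence in the first 26 bases too, whereas all five of yours hit planarian genes.

Go back to the raw FASTQ files and remove the handle and everything after it with cutadapt, giving it the handle as it appears in the reads as a 3′ adaptor. Keep inserts of roughly 20 to 30 bases, then align with your spring settings. Simply keeping the first 26 bases also works and gives the closest match to the spring analysis, although trimming by sequence copes better with variable tag lengths and future changes in read length. Whichever you choose, process both runs the same way if you plan to compare them.

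Try 100,000 reads first, which should take only minutes. You should see a tight insert length peak near 26, the oligo flags should largely disappear when you rerun QC on the trimmed reads, and alignment should return to about its spring level. Any real adaptor dimers will show up as empty or very short inserts, so the trimming report also tells you how much junk there is. A few percent is nothing to worry about.

If alignment stays low, run the spring data through the same command. If that fails too, check the reference and settings, and whether the old script also skipped another step, such as removing leading Gs from template switching. If only the new run fails, search its most abundant unaligned tags to see what they are. Nothing you've described calls for new oligos, a new library or resequencing.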